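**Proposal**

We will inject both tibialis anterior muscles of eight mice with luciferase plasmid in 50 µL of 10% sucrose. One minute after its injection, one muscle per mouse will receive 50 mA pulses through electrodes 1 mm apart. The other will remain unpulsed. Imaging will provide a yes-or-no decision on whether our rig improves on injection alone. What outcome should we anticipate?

**Review**

There is a pause between preparing the tissue and treating it, and a temporary advantage can decay in such a pause. Sucrose lowers muscle conductance, strengthening the field at constant current, but about 40% of the drop is lost within a minute, probably through ion entry and dispersal. Expression is roughly halved. That would mislead anyone estimating the best attainable yield, or seeking an effect small enough for the loss to hide.

This proposal, however, asks only whether pulsing beats no pulsing. Pulses given after one minute still greatly outperform injection alone, so the loss will not change the decision. With a working rig, expect clearly brighter signals on the pulsed side. Keep the schedule as written, and compare the two legs within each mouse.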